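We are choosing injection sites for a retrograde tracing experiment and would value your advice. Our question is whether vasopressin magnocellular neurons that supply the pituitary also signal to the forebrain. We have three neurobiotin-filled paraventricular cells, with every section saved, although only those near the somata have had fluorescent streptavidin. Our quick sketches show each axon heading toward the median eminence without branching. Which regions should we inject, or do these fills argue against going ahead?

The usual approach is to follow one axon per cell and choose targets from its branches. That overlooks outputs leaving the soma or proximal dendrites independently. These neurons can have two to four axon-like processes, so your forebrain projection may already be sketched as a dendrite. Reconstruct before choosing.

1. Capture all fluorescence first, including vasopressin and vesicular glutamate transporter 2 (vGluT2) in candidate fibers. Because streptavidin has taken up the tracer's binding sites, give those sections biotinylated peroxidase alone (1:100) overnight, followed by one hour of full avidin-biotin complex and diaminobenzidine development. Keep processing uniform so sections align.

2. Spend most of your effort here. Under 100×, number all processes emerging from each soma and its proximal dendrites, across neighboring sections, and trace them completely before assigning identities.

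3. Score beaded fibers that round the fornix laterally and turn toward the median eminence as main axons, allowing for two. Score their branches as collaterals. Independent fibers qualify as axon-like through vGluT2, sustained caliber over distance, or extensive branching into thin beaded strands. Color short beaded dendritic appendages separately as unresolved.

4. Work outward through every second section until labeling stops, then fill in. Expect a good fill to extend a millimeter or more. Examine the lateral habenula, amygdala, preoptic area and the descent alongside the third ventricle toward the suprachiasmatic nucleus.

5. Pursue fibers lost at the internal capsule, fornix or stria medullaris into those tracts' targets. Label may return, but show the break and call the link inferred.

6. Reject dotted endogenous biotin, and photograph each origin at successive focal depths, because a contacting cell's process can pick up tracer.

7. Tabulate origins and branch points by class, both including and excluding unresolved processes.

Inject continuously traced targets first and inferred ones second. Fills are incomplete, so counts are lower bounds and an empty region is not excluded. Multiple axons rest on slender evidence without confirmed initial segments, and your retrograde labeling will provide an independent check on the destinations.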